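If you studied pregnancy in rats, you would assume that the customary aortic clip restricts flow moderately, since that is how it's described, and measurements days later seem to agree. But put a probe on the vessel as the clip goes on, and flow nearly stops. The animal probably compensates afterwards. So a mild state at the end needn't mean a mild effect at the start.

Now let's try a problem in yeast.

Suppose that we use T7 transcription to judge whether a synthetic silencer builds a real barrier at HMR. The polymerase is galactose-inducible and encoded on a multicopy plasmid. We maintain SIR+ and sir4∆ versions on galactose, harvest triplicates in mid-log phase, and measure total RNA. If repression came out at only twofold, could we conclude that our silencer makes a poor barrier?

Ask how long the challenge has been running when we first look. It has been many generations, and over such a stretch an initially large difference can mostly disappear. Our harvest is the surgeon's delayed flow reading, and we could throw away a good silencer on the strength of it.

We aren't claiming that chromatin compensates as a circulation might. Why it leaks is unsettled. But ordinary silenced HMR gives only about 2.5-fold repression on continuous galactose, despite giving about 200-fold two hours after induction. Our twofold couldn't distinguish an excellent initial barrier from a poor one.

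To find out, take stocks that haven't seen galactose and grow them in 2% raffinose, with the natural silencer alongside. Add 2% galactose at OD600 0.7, sampling beforehand and at intervals from thirty minutes to eight hours. A good synthetic silencer should hold transcription near baseline at two hours, while its sir4∆ partner transcribes strongly.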